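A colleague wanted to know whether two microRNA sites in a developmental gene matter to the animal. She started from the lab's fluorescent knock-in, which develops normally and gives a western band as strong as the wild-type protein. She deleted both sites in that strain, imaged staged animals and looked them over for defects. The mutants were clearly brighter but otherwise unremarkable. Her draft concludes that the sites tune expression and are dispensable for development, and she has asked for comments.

Make the same deletion in untagged animals, and let them decide the phenotype. A tag can weaken a protein slightly, so that even an excess stays below the activity needed to cause defects. Healthy appearance shows only that the fusion suffices for ordinary development, and a blot measures only abundance. I would revise the work as follows.

1. Inject the tagged and untagged strains separately, keeping both parents as controls. Crossing cannot practically separate the tag from so close an edit.
2. Remove each site precisely, alone and together, in case they are redundant. Deleting the whole 3′ UTR could also remove positive elements.
3. Measure expression in the tagged lines. Fold derepression is (mutant fluorescence − background) / (tagged parent fluorescence − background), matched for stage and cell type. Confirm by RT-qPCR that the mRNA changes similarly with and without the tag.
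4. Pilot several temperatures before fixing conditions, because severity can depend on them.
5. Score all lines side by side on a graded scale. Similar derepression with milder defects in tagged animals points to tag interference.
6. Test the fusion's activity by measuring a direct target of the protein in both parents.
7. Before calling either site dispensable, delete it in a mutant lacking a parallel repressor and compare with that mutant alone. These combinations can be lethal, so maintain them with a rescuing transgene and score progeny that lose it.

Do not clear the tag using only a severe genotype, since a huge excess can push even a weakened protein over the threshold. The evidence for masking comes from one protein with one tag, so its frequency is unknown, as is the benefit of a smaller or relocated tag. Her imaging remains useful, and the knock-in can serve for phenotyping too if a moderate allele behaves alike in both backgrounds.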